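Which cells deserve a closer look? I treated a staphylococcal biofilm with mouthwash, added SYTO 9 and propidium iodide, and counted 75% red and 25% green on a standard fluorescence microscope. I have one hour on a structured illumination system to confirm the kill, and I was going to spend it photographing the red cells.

Spend it on the green ones. SYTO 9 sticks to the cell boundary as well as nucleic acids, and propidium iodide doesn't remove it there. Cells that seem to have lost their nucleic acids stay green-rimmed without turning red, and ordinary optics fill in the hole. Score these rings as damaged.

Until then, 25% is your maximum survival among imaged cells and 75% your minimum damage, provided red staining outside cells is minor. Not every lab sees rings, so compare treated, untreated and killed samples yourself. Confirm killing by plating.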